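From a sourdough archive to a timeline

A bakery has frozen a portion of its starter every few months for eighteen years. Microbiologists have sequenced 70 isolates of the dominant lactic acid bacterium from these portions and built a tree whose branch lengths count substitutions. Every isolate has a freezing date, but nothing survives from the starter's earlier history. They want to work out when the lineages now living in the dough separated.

Suppose substitutions arise independently at a constant rate μ. A branch lasting d years then carries a count l ~ Poisson(μd). Summing along a path, a tip sampled at time t lies an expected μ(t − t₀) substitutions from a root of date t₀.

This line suggests choosing whichever root makes the regression fit best, as TreeTime and rtt do. But two paths share branches, so their distances have covariance μ × shared duration. One chance excess on a deep branch is counted again in every descendant, and regression may move the root to absorb it. The line can therefore reveal temporal signal, but its R² cannot confirm the root or clock.

The independent quantities are the branch counts, giving the likelihood

L = ∏ exp(−μd)(μd)^l / l!

over all branches. The root determines which nodes precede which, and so constrains the durations. It must be estimated along with them, using `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, or treedater or LSD with root search. This matters most: regression rooting can fail diagnostics around a third of the time, whereas joint fitting rarely does. That figure rests on idealised simulations, so test your own fit in two ways.

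First, a sound model should reproduce its data. In DiagnoDating, simulate counts on the dated tree and compare their mean, variance, maximum and internal-branch fraction with those observed, applying false discovery rate correction.

Second, if F is a branch's Poisson cumulative distribution, a uniform draw u between F(l−1) and F(l) is uniform overall, making qnorm(u) standard normal. Test this with Anderson-Darling on each posterior tree and take the median p-value. Optimised durations track counts too closely, so turn any point estimate into an approximate posterior: multiply durations by μ and run BactDating briefly with a continuous strict clock and fixed clock and coalescent rates.

If a joint fit fails, examine extreme branches and consider recombination, varying rates, population structure or weak signal. A pass shows only compatibility with the model.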